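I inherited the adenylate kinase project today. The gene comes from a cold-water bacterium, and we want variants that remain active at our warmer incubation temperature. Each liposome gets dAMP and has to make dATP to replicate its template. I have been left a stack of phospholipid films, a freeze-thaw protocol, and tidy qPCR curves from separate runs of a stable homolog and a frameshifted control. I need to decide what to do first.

What worries me is that the frameshift has never shared a tube with a producer. In the library, every unfolded variant will. If dADP or dATP gets out, those variants could replicate anyway. I can't count on the phosphates to prevent that, and sparse DNA loading only keeps genes apart.

So I'll make new films with 30 mol% cholesterol to reduce permeability, multiplying every existing mole fraction by 0.7. That figure is borrowed from another enzyme and isn't optimized, so the old films will run alongside.

I need homolog liposomes and frameshift liposomes made independently, then combined 1:1 once all thawing is finished. Otherwise I couldn't tell feeding from co-encapsulation. Each also gets incubated alone, with replicates and external DNase throughout.

Specific qPCR will give me fold gains, E^(Ct_start − Ct_end), using each assay's per-cycle factor E. Extra frameshift gain in the mixture points to cross-feeding. I'll take whichever membrane gives the larger homolog-to-frameshift gain ratio there, assuming usable recovery. Then I'll check that enrichment survives premixing the DNA before I touch the library.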